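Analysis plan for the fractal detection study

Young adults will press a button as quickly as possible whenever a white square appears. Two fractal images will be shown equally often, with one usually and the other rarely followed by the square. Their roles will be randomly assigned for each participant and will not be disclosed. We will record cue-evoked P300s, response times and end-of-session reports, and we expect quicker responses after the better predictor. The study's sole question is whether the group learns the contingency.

We will use the ordinary high-minus-low subtraction on all clean late trials, measuring parieto-occipital amplitude at 300–600 ms. Matching response times matters when the enhancement is interpreted as knowledge apart from performance, where results differ between labs and need checking locally. Our claim is only that learning occurred. With equally frequent, randomly assigned fractals, either knowing or using the contingency requires having learned it. We will therefore leave trials unmatched, treat a null as inconclusive, and report a reliable difference as evidence of group learning.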